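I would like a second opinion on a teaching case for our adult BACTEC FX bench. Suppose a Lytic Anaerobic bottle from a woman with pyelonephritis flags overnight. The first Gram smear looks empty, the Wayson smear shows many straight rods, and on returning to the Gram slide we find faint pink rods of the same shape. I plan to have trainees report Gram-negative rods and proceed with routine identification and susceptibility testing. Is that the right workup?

Your workup is right. The bottles that call for a different expectation are those in which both stains show nothing. In adult BACTEC FX cultures with Plus Aerobic and Lytic Anaerobic bottles, about half of the isolates from that group are yeasts, nearly all Candida albicans, so two blank slides cannot dismiss candidemia.

Your bottle is outside that group, because rods are visible on Wayson and their Gram reaction is confirmed on the original slide. Wayson reveals most of the Gram-negative bacteria overlooked on a first Gram stain. Whether it does so through better contrast or just by providing another look is unsettled, but the answer would not alter this report.

Have the trainees telephone the result as Gram-negative rods. They should subculture to your usual blood, chocolate and MacConkey agars, with an anaerobic plate for this bottle, and log the organism as first seen on the second stain. Then they should identify it and test susceptibility in the normal way.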